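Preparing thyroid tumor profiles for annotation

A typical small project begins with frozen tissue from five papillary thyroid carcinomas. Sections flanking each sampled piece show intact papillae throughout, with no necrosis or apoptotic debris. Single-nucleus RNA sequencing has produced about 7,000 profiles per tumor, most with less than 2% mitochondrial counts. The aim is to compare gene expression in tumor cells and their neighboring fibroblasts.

Use the conventional filter. Calculate 100 × mitochondrial UMIs / total UMIs and discard profiles above about 5%, alongside the usual count floors and doublet removal. A far higher ceiling is needed when a tumor was dying within the patient, as anaplastic carcinomas often are, because mitochondria-rich profiles can then contain many of the malignant cells. Here the flanking sections show viable tissue throughout. Since nuclei contain no mitochondria, the occasional high value is best read as cytoplasmic carryover or ambient RNA. Remove those profiles and proceed to annotation.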